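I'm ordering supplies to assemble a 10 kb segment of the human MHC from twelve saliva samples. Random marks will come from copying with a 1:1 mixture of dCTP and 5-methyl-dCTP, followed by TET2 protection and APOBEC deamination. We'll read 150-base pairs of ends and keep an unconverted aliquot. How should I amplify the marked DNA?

Your workflow copies long DNA twice, with a drastic change to the template in between. It is tempting to reserve special ingredients for the stage where their purpose is obvious, but knowing one use doesn't exclude another.

Here the methylated nucleotide seems finished once the marks exist. Yet without it, converted 10 kb templates can fail to amplify, and you might wrongly blame the saliva DNA.

Buy enough 5-methyl-dCTP for both reactions, since including it after conversion can give efficient amplification with the marks unchanged. This is an observation with no established explanation. Get a long-range polymerase that accepts both uracil templates and the analogue, with nucleotides supplied separately. Try 100 µM 5-methyl-dCTP plus 100 µM dCTP, and 200 µM each of the others. The best ratio isn't known, so compare one sample against standard dNTPs before committing the other eleven.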